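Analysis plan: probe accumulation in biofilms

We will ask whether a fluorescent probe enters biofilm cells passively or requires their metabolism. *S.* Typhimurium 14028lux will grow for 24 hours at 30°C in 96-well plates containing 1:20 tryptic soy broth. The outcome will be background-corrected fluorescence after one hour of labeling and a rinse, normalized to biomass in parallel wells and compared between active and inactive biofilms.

The comparison depends chiefly on the inactive wells being inactive. Preservative levels of sodium azide (0.02–0.2%) do not shut these biofilms down, so active uptake could be misclassified as passive. Their luminescence, a metabolic proxy, is fully suppressed only by about 6% (w/v) for 2 hours, an exposure that spares biomass.

We will titrate 0.5–10% azide against azide-free medium, read light every 15 minutes, and select the lowest dose and shortest time giving full suppression. Pretreated wells will then receive probe either in azide or in fresh azide-free medium. Viable counts will check survival. Azide solutions are highly toxic and will be collected as hazardous waste, apart from acids.

Because 6% azide is roughly 0.92 M sodium salt, it might alter light and labeling through salinity alone. Equimolar NaCl, 5.4% at that dose, will go through both measurements. Azide reversibly blocks dispersal by JG-1 and M4 in this system, but its effect on this probe remains to be tested.

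We will call uptake metabolism-dependent if it falls in azide, returns after removal and is unaffected by NaCl. Unchanged uptake in silenced wells will favor passive entry. If NaCl reproduces the azide effect, we will repeat with a low-salt arrest before classifying the probe.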